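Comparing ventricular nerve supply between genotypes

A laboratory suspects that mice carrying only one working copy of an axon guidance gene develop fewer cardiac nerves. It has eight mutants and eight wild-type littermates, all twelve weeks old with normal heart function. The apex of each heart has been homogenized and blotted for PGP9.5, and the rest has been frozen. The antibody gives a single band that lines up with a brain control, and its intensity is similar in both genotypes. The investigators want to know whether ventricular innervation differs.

The blot leaves this question open. PGP9.5 is the deubiquitinase UCHL1, which heart muscle cells express alongside neurons. Although nerves stain more brightly, muscle is so much more abundant that it provides roughly three quarters of the protein in healthy mouse myocardium. A mutant with half the normal nerve supply might therefore lose only about a tenth of its band, and a slight increase in myocyte expression would erase even that. Neither a loading control nor a brain standard reveals the cell of origin.

Innervation must be measured where fibers can be distinguished from muscle.

1. Keep the remaining tissue intact. Cryosection and post-fix a test piece to confirm that fibers survived freezing.
2. Co-stain for PGP9.5, cardiac troponin T and a second nerve marker. Use tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
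3. Image the same regions, wall depths and orientations in every heart.
4. Set thresholds against myocyte staining in both genotypes, and select only fiber-shaped profiles outside myocytes. This step matters most, because total image intensity mixes the sources just as a lysate does.
5. Compute density as fiber area divided by myocardial area. Average the fields within each heart, then divide by the wild-type mean.
6. Measure myocyte size, since enlarged cells reduce density without any loss of nerves.
7. Verify that the masks omit PGP9.5-positive myocytes and that the second nerve marker supports the conclusion.

The apical lysates can still be probed for tyrosine hydroxylase and normalized to total protein. This measures sympathetic marker abundance, which depends on expression per fiber as well as fiber number. The original band should be reported as total myocardial UCHL1.

The size of the muscle contribution rests on limited mouse evidence and may differ with age, strain or species. Anyone wishing to rely on a bulk marker should first establish its neuronal share in denervated or cell-specific knockout tissue.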